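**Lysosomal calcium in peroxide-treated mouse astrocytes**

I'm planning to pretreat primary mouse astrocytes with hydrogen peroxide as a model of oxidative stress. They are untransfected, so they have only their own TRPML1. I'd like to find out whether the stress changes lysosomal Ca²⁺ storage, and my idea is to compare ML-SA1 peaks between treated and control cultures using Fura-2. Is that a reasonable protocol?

**Best answer**

Add GPN before you interpret those peaks. ML-SA1 acts through TRPML1, so its signal depends on channel behavior as well as stored Ca²⁺. GPN releases Ca²⁺ without the channel and gives a rough idea of the store.

The two can disagree. In TRPML1-overexpressing cells, one hour of 10 μM CCCP decreases the GPN response and increases the ML-SA1 peak, probably because reactive oxygen species sensitize the channel. That divergence isn't established for peroxide or for native channel levels, but your pretreatment may activate TRPML1, so check as follows.

1. Plate sister coverslips for peroxide and vehicle, with separate ones for each probe. Adding the probes in succession lets the first deplete the store for the second.
2. Load Fura-2 and image in Ca²⁺-free solution with 1 mM EGTA.
3. In vehicle-treated astrocytes, find a GPN dose and a submaximal ML-SA1 dose that each give a clear, unsaturated response. You need both before the comparison means anything.
4. Compare peroxide with vehicle for each probe in at least three experiments.
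5. If the responses change differently, report both. You will have shown divergence, without identifying what causes it.
6. If they change together, or neither changes, sensitization could still be hidden. Record lysosomal currents before you exclude it.

The paired readings haven't been benchmarked against a direct measure of lysosomal Ca²⁺, so keep any statement about storage approximate. If you later want to say that TRPML1 leaks the store away, you must show that Ca²⁺ inside the lysosomes falls and that the fall needs TRPML1 activity. Loss by some other route can produce the same pair of traces.

Start with the vehicle dose-finding, then run both probes in every experiment.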